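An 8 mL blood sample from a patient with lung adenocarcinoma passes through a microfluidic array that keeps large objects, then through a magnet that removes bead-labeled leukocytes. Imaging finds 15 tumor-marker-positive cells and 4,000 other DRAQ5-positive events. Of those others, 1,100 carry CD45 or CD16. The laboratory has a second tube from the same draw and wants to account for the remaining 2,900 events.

Consider what each stage selects. The array selects size, so a nucleus without cytoplasm can be retained. The magnet removes objects bearing surface antigens, so that nucleus escapes. DRAQ5 then counts it, while surface antibodies miss it. Bare nuclei can thus become the leading background class, well above erythroblasts, and further lineage antibodies cannot identify them.

It follows that the second tube needs a stain for something they retain. Fluorescent concanavalin A binds their envelope glycans. Since whole cells also bind some, calibrate its cutoff against isolated nuclei and intact cells.

Among N DNA-positive, tumor-negative events, count those positive for only concanavalin A (B), only CD45/CD16 (L), only glycophorin A (E), or only continuous CD41 with megakaryocyte morphology (M). Then:

Coverage = (B + L + E + M) / N

Each class's share is its count divided by N, and its yield is its count divided by blood volume.

Coverage can exceed 0.9, with B near half of N. These expectations rest on little evidence, so verify absent cytoplasm in brightfield and revisit thresholds if coverage is poor.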